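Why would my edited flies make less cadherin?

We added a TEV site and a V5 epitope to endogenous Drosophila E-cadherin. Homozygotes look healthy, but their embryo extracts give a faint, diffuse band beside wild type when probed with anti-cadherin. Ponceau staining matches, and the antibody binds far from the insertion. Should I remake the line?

Test it first. Short tags can blur a band and understate a normal protein level, and a distant epitope does not guarantee equal detection. Divide undenatured extracts from each genotype between TEV and mock reactions. Digest until the cadherin loses its V5 signal, then run all four together and probe with anti-cadherin. Provided TEV leaves the wild type unaffected, take abundance from the digested lanes, dividing edited by wild-type signal after correcting for loading. If the gap closes, your flies have normal levels. If it remains, they probably do have less.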